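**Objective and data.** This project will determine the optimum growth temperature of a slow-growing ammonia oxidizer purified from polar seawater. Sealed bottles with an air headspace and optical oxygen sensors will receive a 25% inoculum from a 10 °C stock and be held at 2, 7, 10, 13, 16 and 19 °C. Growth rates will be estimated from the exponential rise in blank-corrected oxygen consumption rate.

A 25% inoculum allows just two doublings, so even densely logged curves could favor a temperature the strain cannot sustain. Slowing may extend beyond a second passage.

We will therefore propagate the initial leader, flanking temperatures and the 10 °C reference for a minimum of three passages, transferring at equal cumulative oxygen consumption and dilution. Treatments declining persistently against the reference will be disqualified, and the fastest stable treatment will define the optimum. Because precedent is scant, we will report each trend. The schedule allows about twelve months for the coldest bottles.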